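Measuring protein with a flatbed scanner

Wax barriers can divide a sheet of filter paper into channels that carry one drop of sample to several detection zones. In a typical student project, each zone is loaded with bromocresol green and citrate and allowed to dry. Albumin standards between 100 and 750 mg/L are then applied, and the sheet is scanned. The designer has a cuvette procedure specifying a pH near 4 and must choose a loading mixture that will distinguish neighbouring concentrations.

Begin with 2.5 mM dye in 10 mM citrate at pH 5. The cuvette pH is attractive because it keeps unbound dye largely yellow, but on paper it can sacrifice half to two-thirds of the calibration slope. The reason is unsettled, although a rewetted zone need not share the pH of its stock buffer. Channels and a scanner leave this concern intact, because the reagents are still dried on cellulose.

Prepare triplicate calibrations at pH 4, 5 and 6 in one session, and measure the red channel after 15 minutes. Compare slopes, linear ranges and detection limits, taking the limit as 3.3 times the intercept's standard deviation divided by the slope magnitude. A green blank alone is no ground for rejection, but a steep curve that is straight over too short a range is.

Next, vary the citrate concentration. Around 50 mM may weaken the response, and 100 mM may bend it. Buffered samples can overwhelm weak citrate, however, so check standards and spikes in the real matrix. The supporting evidence is narrow, and each device needs its own comparison.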